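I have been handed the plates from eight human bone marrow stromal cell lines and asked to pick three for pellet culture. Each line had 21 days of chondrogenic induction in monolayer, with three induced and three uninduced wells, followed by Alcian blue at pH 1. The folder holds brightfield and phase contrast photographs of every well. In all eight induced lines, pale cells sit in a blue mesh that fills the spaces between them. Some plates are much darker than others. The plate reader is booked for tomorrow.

I will extract the dye and rank the lines by absorbance, as we normally do.

That reading goes wrong when a line holds the stain inside its cells. Such a line can look as blue as a good one and still make little cartilage in 3D, and an extract cannot tell cellular dye from matrix dye. So location has to be settled before amount. Here the photographs have settled it. In every line the cell bodies are pale and the blue lies between them, which means that a darker extract should reflect more deposited matrix. I have no need for a separate ranking by location.

This is my order of work.

1. I will back up the photographs, since the staining pattern will be gone after extraction.
2. I will rinse all wells equally to remove unbound dye, and drain them.
3. I will add the same volume of 6 M guanidine hydrochloride to each, seal the plates and rock them overnight.
4. I will read equal aliquots at 620 nm against a guanidine blank, diluting any that exceed the linear range and correcting for the dilution.
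5. For each line, I will subtract the mean absorbance of the uninduced wells from that of the induced wells.
6. I will take the top three among those that reproducibly exceed their controls. Differences within the replicate scatter count as ties, and if third place is tied I will ask to carry both lines forward.

A monolayer is still only a screen, so the pellets will have the last word. At 28 days I will check them for safranin O staining and type II collagen protein, and look for unwanted type I collagen and mineralisation. If there is room, I will also pellet one low-ranking line to see whether the ranking holds.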